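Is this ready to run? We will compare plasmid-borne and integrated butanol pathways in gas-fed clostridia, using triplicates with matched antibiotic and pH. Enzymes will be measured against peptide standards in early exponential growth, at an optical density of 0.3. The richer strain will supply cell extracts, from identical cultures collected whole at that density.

**Best answer.** Choosing a strain from an early sample is risky when the real process carries on beyond it, giving the ranking time to change. In long butanol fermentations, plasmid expression can decline despite selection, for reasons still unknown, which makes early stationary phase the better single harvest.

Your process has no such later period. The production cultures are collected at the very density you are testing, so the sample represents exactly the cells you will use.

Run it as written. Harvest at 0.3, express each enzyme as nanograms per microgram of soluble protein, and choose from the operon and whole-pathway totals.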